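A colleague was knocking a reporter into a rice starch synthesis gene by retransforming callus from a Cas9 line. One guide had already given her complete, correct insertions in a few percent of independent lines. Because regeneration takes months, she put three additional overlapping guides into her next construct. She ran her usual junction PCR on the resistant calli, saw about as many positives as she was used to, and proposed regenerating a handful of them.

A junction band shows that one end of an insert is in place, and its frequency says little about how often the entire allele is right. Her familiar positive rate is therefore no assurance. In Arabidopsis, supplementing an already efficient guide can depress precise knock-ins severalfold without improving cutting or noticeably changing junction rates. If rice behaves similarly, her handful could easily contain nothing usable.

Before regenerating, she should amplify across the locus from outside both arms and keep only calli with the correct full-length product, confirming it again in the plants. Her single-guide design should remain the default, because the case for extra cassettes lies at loci where single guides do badly.

The effect is thinly documented, results differ among laboratories, and it may not extend to rice. She can find out by transforming one callus batch with each design in parallel, measuring indels, and comparing precise events among independent lines with Fisher's exact test. Dividing three by the precise fraction then tells her roughly how many lines to screen for a 95% chance of recovering one.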